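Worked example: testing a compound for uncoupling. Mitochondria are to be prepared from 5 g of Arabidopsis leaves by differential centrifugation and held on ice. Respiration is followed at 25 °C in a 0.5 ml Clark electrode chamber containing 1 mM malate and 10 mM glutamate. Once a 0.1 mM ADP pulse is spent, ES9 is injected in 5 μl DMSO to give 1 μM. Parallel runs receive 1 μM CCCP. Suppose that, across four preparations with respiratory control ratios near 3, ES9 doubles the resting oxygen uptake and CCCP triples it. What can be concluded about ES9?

Let's set resting respiration at 1. With ADP spent, the proton gradient holds electron transport back, and a respiratory control ratio near 3 tells us there is room to accelerate. CCCP takes us to 3 and ES9 to 2.

What else did we inject? Five microlitres in 0.5 ml gives 1% DMSO. To explain the result, it would have to roughly double the proton leak, whereas mitochondria generally tolerate this concentration with little change. Oxygen carried in the solvent could produce a brief step in the trace, but not a sustained doubling of slope. A DMSO-only injection would document this, and we expect it to do little.

Next we look at the chamber, whose stopper and membrane can retain CCCP. Enough carryover to double respiration would also spoil respiratory control before ES9 went in. Our ratios near 3 argue against that, and likewise against serious deterioration on ice.

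Finally, our crude leaf pellet contains thylakoids, which can exchange oxygen in light and absorb lipophilic compounds. Without an added electron acceptor, their oxygen exchange should be small in room light, and shading removes it. Absorbing ES9 would only make us underestimate its potency.

We can conclude that ES9 behaves as an uncoupler of isolated Arabidopsis mitochondria. At 1 μM it is less effective than CCCP, reaching two-thirds of the CCCP rate and giving half the increase over rest. A single dose does not give us a potency ratio, and oxygen uptake alone does not tell us whether ES9 carries protons itself or increases leak through a protein.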